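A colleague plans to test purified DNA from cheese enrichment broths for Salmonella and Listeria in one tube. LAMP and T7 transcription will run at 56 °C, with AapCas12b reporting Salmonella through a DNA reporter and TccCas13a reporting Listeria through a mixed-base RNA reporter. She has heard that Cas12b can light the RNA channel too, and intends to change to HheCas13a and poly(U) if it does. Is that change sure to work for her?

No. It separates the channels, but it may leave her without a usable Listeria signal.

Activated AapCas12b cuts many RNA reporters, including the mixed-base one, so cheese containing only Salmonella can appear to contain Listeria as well. It leaves poly(U) intact. When AapCas12b has a poly(T) reporter and a working HheCas13a has poly(U), each enzyme cuts only its own. The weak point is that HheCas13a sometimes performs too poorly in a one-pot reaction to be read.

She may not need the change at all, since some labs get interference with her original pair and others do not. She should run the complete mixture with each target alone at 1 ng/µL, beside a no-target tube. If Salmonella DNA lights the RNA channel, she should repeat without Cas13a. A signal that disappears suggests contamination or Cas13a cross-activation, while one that remains implicates Cas12b.

In that last case she should switch, screen Listeria primers and guides, and adopt the new pair only once each target clearly lights its own channel and no other.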